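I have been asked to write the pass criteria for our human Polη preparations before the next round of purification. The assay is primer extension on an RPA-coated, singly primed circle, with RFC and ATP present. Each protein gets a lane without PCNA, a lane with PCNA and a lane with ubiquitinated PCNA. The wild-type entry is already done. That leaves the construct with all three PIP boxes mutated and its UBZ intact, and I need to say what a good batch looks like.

A quick draft would say "no response to PCNA, some recovery with ubiquitinated PCNA," and it would fail our good batches on both counts. I have to remember that RFC puts a ring on the DNA whether or not the polymerase can bind it. That ring seems to make the primer end harder to reach, and PIP1 or PIP3 is needed to overcome the obstacle. The UBZ will not help here, because it stimulates only with at least one PIP box present.

So I will specify a decrease with both clamps. I will measure the fraction of primers extended past a fixed length, divide each clamp value by the no-PCNA value, and require both ratios to be below one. Basal activity must match a reference preparation, and wild type must be stimulated alongside.

Equal lanes will send me to check loading and saturation, while stimulation will make me suspect the wrong protein or contamination. The evidence is only qualitative, so I need verified replicates before I write any tighter cutoff.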